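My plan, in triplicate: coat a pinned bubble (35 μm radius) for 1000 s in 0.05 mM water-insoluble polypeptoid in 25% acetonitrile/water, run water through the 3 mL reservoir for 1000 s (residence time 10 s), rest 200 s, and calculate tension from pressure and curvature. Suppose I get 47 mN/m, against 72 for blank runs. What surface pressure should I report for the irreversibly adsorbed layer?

Surface pressure is the clean-interface tension minus the coated-interface tension in the same liquid. After the rinse that liquid is water, so the question is whether the lowering from 72 to 47 mN/m belongs to material that stays on the bubble without resupply.

One possibility is that polypeptoid left in the reservoir maintains a reversible layer. However, 1000 s at a residence time of 10 s is 100 reservoir volumes, or 300 mL. Ideal mixing would dilute the solution by a factor of e^100. Even if exchange were only a tenth as effective, 0.05 mM would fall to roughly 2 nM. A layer that held a 25 mN/m lowering against so little dissolved material would be bound strongly enough to count as irreversible on this timescale. Insolubility in water also favors retention, and any traces escaping from stagnant corners would have little opportunity to rebuild a layer during the 200 s rest. Residual polypeptoid is therefore an unlikely explanation.

Leftover acetonitrile could also lower the tension, but reaching 47 mN/m would require roughly ten percent or more in the liquid, a large share of the starting concentration. That is incompatible with this rinse. Acetonitrile in such a small bubble or thin film equilibrates quickly with the flowing water, and the blanks at 72 mN/m confirm that solvent carryover is negligible.

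The value to report is 72 − 47 = 25 mN/m, with uncertainty propagated from the coated and blank runs. It is the surface pressure of the layer deposited for 1000 s from 0.05 mM polypeptoid in 25% acetonitrile and measured in water, with irreversible meaning that the layer survives the 1000 s rinse and 200 s rest.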